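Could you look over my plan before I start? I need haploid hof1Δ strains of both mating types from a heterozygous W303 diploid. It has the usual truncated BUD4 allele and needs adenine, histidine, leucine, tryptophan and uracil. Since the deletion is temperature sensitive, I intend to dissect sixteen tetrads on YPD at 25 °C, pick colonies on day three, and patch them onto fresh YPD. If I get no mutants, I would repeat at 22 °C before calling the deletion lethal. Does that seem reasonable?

Change the medium before you start. In W303, hof1Δ spores can all die on YPD at 25 °C, even though most grow on synthetic glucose medium at that temperature. Your plan could lose every mutant from a perfectly good cross, and your fallback is weak, because cooling YPD saves only some of them.

Why synthetic medium helps is unknown. The truncated Bud4, a septin-associated protein, may make matters worse, but the growth advantage appears to persist with the full-length protein, so I would not count on repairing BUD4 to solve this.

Here is what I would do.

1. Pour synthetic plates with 2% glucose, including adenine, histidine, leucine, tryptophan and uracil. Make enough for restreaking as well.
2. Sporulate the diploid and digest the asci as usual, then dissect your sixteen tetrads directly onto those plates.
3. Incubate at 25 °C. Avoid the 30 °C incubator, because mutant spores fail at that temperature and above even on synthetic medium.
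4. Allow up to a week. Expect most mutants to grow, but as smaller colonies than their wild-type sisters, so an early pick of the largest colonies could miss them.
5. Genotype the survivors and determine their mating types. Every complete tetrad should contain two mutants and two wild types.
6. Restreak mutants of each mating type on synthetic medium at 25 °C. Drop the YPD patching step, because even established segregants grow extremely slowly there.

If you later move the deletion into another background, do not assume the same preference. Dissect about ten tetrads onto each medium from one sporulation, compare the number and size of mutant colonies with their sisters, and stay with YPD if it does at least as well.

For the present cross, use supplemented synthetic plates at 25 °C from the first spore onward.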